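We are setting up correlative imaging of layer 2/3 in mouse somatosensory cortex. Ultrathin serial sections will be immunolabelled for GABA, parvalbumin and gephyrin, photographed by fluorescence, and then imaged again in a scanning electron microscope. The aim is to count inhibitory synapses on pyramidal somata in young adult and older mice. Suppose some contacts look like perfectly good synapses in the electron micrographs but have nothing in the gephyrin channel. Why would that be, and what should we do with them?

Be ready for such contacts. Around a fifth to a third of the inhibitory synapses on these cell bodies show no detectable gephyrin, and parvalbumin (PV) synapses are among them. Excluding them makes the count too low.

The reason is unsettled. Most likely they contain little or no gephyrin, but it is also possible that clusters are there and the probes fail to reveal them. Your counting procedure is the same in either case.

Let the electron micrographs define the synapses. With the gephyrin channel switched off, follow each soma through the series and accept contacts that have synaptic ultrastructure plus GABA label on at least two consecutive sections. Make sure the junction is with that soma, since a bouton can rest against one cell and synapse on another. Only when the list is fixed should you add PV and gephyrin scores.

Other labs' results are mixed, and even within a tissue some somata have gephyrin at almost every PV bouton, so find out what holds in yours. Use about three mice of each age. Add VGAT and GABA-A receptor α1 to the panel and, still blind to gephyrin, select about 100 PV/VGAT contacts per mouse with α1 facing the soma. Score gephyrin in every section through each contact. Nearby dendrites will show whether the staining worked, and shifting the channels will show how much overlap is accidental. Then look up the negatives in the electron micrographs.

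Negatives with synaptic ultrastructure establish that gephyrin undercounts in your preparation. They cannot distinguish absent protein from undetected protein, so describe them as having no detectable gephyrin.

If almost all contacts are positive at both ages, well above chance, gephyrin will do for PV counts. Otherwise, keep every confirmed synapse in the total and report the gephyrin-positive fraction as a separate measurement.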